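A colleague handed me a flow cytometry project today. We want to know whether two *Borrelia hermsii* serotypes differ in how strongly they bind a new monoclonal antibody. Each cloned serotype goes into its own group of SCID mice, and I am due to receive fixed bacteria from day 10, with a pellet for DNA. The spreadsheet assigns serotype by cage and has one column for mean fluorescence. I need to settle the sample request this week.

I should request earlier samples and type each one before assigning it a serotype. The cage card only tells me what went in. Switching at the vmp locus needs no antibody pressure, and by day 10 most samples will probably hold both founder and variants. A mean would blend them, and a few bright variants could pass for weak cross-reactivity of the founder. I cannot dismiss this using rate times generations, which assumes equal growth and a rate I have not measured.

I will begin by typing both inocula and keeping their DNA. Then I will ask for serial pilot samples from day 3 onward and take the first day that gives enough events, with as little outgrowth as possible. The case for day 3 rests on immunocompetent animals, and little is known across serotypes or doses, so both groups need the pilot.

For every mouse, I will amplify the expression locus and put intact and digested product next to the matching inoculum. If digestion is complete, surplus bands or sizes totaling more than the amplicon point to a second population. I will also read the chromatograms for stacked peaks, since the right top hit can conceal a minority.

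Unclear samples will go for deep sequencing or amplicon cloning. The detection probability is 1 − (1 − f)^n for n clones and variant fraction f. Five clones would miss a one-in-five variant about a third of the time, whereas about 60 give 95 percent detection at one in twenty.

I will fix a purity cutoff before seeing fluorescence, confirm the Vmp by immunoblot, and compare only passing samples, viewing whole histograms. If too few survive, we move earlier or reclone by limiting dilution and type again. Broth-grown cells would need the same checks, while recombinant Vmp would provide an independent test of specificity.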